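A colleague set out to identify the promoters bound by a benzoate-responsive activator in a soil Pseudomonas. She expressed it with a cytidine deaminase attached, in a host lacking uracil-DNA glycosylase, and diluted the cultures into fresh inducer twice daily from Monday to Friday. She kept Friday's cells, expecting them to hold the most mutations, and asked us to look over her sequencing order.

Harvesting late assumes that heritable edits can only accumulate, but their carriers can be outgrown. That probably explains why editing can top out around 24 hours and then sink across promoters with inducer still present. Without new editing, a 20% growth deficit would turn 30% edited into about 11% in nine generations.

She should hold the order and repeat the induction, saving cells before, at and after 24 hours. Sanger reads of the most edited base in several strong and weak known targets will locate her own peak, and those cells should be sequenced.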